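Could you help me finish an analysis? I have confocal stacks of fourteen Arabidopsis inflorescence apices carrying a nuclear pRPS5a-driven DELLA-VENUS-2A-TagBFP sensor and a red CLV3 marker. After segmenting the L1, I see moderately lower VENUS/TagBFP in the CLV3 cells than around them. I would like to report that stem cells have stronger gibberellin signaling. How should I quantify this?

You need a nondegradable line before making that claim. This backbone gives a lower central ratio even with no degron, for unknown reasons, so a significant dip could appear without any extra signaling.

1. Obtain nuclear pRPS5a-driven VENUS-2A-TagBFP. A hormone-insensitive DELLA version is a closer match but can be silenced, so confirm meristem expression in the generation you image.
2. Image control and sensor identically, calculate R = VENUS/TagBFP for each L1 nucleus, and align apices by CLV3 and primordia.
3. Divide each control's ratios by its peripheral median, then average matched positions across plants to get B(x). Show this beside the sensor's R/B(x). That correction is unvalidated and assumes both lines share the same multiplicative bias.
4. Calculate each plant's center/periphery value from uncorrected R. Divide the sensor mean by the control mean, and bootstrap plants from both lines. Claim stronger central signaling only if the interval lies convincingly below one.
5. Confirm that applied gibberellin lowers only the sensor's ratio.

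Part of your dip may well be real. Until you have the control, report it without assigning a cause.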